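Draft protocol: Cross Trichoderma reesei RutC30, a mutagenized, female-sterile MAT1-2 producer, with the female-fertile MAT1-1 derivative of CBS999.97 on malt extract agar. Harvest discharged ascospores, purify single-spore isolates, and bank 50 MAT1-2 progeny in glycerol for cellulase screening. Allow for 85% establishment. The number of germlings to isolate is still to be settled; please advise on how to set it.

Comments: RutC30's female sterility is the obvious concern, but the partner supplies the female function.

What needs attention is a quota for one genotype, drawn from the living offspring of a heavily mutated parent. Offspring that fail never reach the count, and if failure is tied to a chromosome region, its alleles are underrepresented before anyone starts picking. In this cross MAT1-2 runs short, possibly because RutC30's rearrangements leave some spores inviable. Typing 100 isolates would fill only about 27 of the 50 places.

Don't assume 1:1, and don't take a frequency from high producers, which are enriched for MAT1-2. Use unselected progeny of the actual parents:

1. Set p to 0.27 for this pair. If either parent changes, type a pilot of 50–100 isolates first.
2. Find the smallest n with np − 1.645√(np(1−p)) ≥ 49.5. This gives 224 isolates for about 95% assurance.
3. Divide by 0.85, and pick 264 germlings.
4. Use about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and take every germling on each plate used.
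5. Type against both testers, and compare the fraction and its binomial interval with 0.27.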